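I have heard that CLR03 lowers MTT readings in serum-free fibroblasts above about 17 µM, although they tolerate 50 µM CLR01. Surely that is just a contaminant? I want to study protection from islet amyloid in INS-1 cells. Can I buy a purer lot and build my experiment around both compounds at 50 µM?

An impurity is possible, but so is an effect of CLR03 itself. The cause is unknown, so a purer lot may not help, and neither fibroblast figure can be assumed for INS-1 cells.

Using your own medium and exposure time, put vehicle and both compounds at 5, 15, 25, 35 and 50 µM on one plate. Cap each at a preset threshold, say 90% of vehicle for both MTT and nuclei. Build your matched comparison within both caps, monitor viability alongside, and test higher tolerated CLR01 doses against vehicle only.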